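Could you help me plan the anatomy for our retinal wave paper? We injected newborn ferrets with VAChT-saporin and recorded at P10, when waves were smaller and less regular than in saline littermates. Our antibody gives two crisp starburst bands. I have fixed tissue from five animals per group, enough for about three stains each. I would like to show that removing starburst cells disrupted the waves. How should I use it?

Most people would stain starburst cells, nearby amacrine cells and ganglion cells. That can make a mixed lesion look selective. Your crisp bands show where the antibody binds after fixation, whereas death depends on what developing cells take up and tolerate. Horizontal cells can be hit as hard as the target, even with most ganglion cells present and normal-looking photoreceptors. Your most important choice is therefore a stain that reveals them.

1. Section the P10 tissue vertically, matching eccentricity between groups, so that you see all layers at the recording age.

2. Use ChAT for starburst cells, calretinin for A- and B-type horizontal cells, and Brn3a for ganglion cells. Counterstain with DAPI and measure retinal thickness.

3. Tally classes separately by position and shape. Horizontal cells sit along the outer border of the inner nuclear layer. Calretinin also labels some ganglion cells, so a combined total could disguise their disappearance.

4. Express counts as cells per millimeter, with one value per animal. Calculate 1 − (treated density / control density) for each class, and set it beside the starburst figure. Give confidence intervals, because small groups can leave a loss of a quarter nonsignificant.

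5. Hold back a few sections to check any unexpected loss, since cells can stop expressing a marker and survive. Calbindin labels A-type horizontal cells and some amacrine cells in ferret.

6. Let the survey determine your wording. If another class is substantially reduced, or you cannot count horizontal cells, write that the treatment disrupted waves and that the starburst contribution is unresolved. Resolving it would take an independent, more selective manipulation, although your animals would still be useful for studying the downstream effects of abnormal retinal activity.

The evidence for this collateral loss is narrow, and its mechanism and effect on waves are unknown. Your regimen may behave differently, which these counts will reveal.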